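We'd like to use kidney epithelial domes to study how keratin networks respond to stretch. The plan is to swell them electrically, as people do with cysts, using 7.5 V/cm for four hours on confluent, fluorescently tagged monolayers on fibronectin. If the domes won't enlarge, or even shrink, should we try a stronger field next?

Your pressure chamber is set into a sheet that can respond to the field too. When a stimulus moves a vessel's attachments while filling it, the movement can undo the filling. Here the monolayer migrates in the field, probably breaching the dome rims. Shrinkage would tempt you to decide that the field is too weak, or that domes pump the wrong way for your purpose.

In fact, they inflate once that migration stops, and transport seems to run into the lumen whichever side faces it. Keep your field and partially inhibit PI3K. Titrate LY294002 on flat monolayers from about 25 µM, bearing in mind that double that can send them backward. Preincubate for an hour and keep it in the perfusate. Include drug-treated shams, in case the inhibitor affects keratin, and measure stretch only in domes whose surroundings you have tracked and found stationary.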